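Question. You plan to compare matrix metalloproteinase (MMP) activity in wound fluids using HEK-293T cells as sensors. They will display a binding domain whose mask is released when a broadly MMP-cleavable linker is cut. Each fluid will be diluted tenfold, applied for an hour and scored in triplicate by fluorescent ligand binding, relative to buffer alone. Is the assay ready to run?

Model answer. Not before testing the blank, which assumes that living material contributes none of the activity being added. Whenever a system supplies its own stimulus, an outside dose has less left to do. Likewise, a purified binding protein can seem indifferent to its true ligand, probably because it arrives already loaded by its production host.

Here the cells could cut the sensor beforehand, so that potent fluids would seem weak and alike.

HEK-293T expresses MMP-2, -11, -15, -16 and -17, and can activate such a construct almost fully. Laboratories differ on this, so compare the buffer-only signal with that of a length-matched linker cut by 3C protease, which the cells lack. Activity in the MMP version alone points to host cleavage. The inhibitor marimastat leaves residual activity, whereas deleting all five genes can remove it. If the blank is too high, build the sensor in a sequenced five-gene knockout and confirm that it falls to the 3C level.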